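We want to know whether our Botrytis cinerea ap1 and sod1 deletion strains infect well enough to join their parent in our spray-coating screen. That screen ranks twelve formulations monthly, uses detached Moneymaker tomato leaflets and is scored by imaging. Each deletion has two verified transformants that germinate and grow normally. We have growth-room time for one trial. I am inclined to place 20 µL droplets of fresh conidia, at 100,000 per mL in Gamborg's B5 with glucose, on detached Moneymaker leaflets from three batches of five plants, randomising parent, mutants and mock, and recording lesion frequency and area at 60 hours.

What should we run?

The question is whether these strains make scorable lesions under screening conditions, and the trial closely matches that use, with the same cultivar and detached tissue.

The inoculation medium is the obvious thing to question. Glucose and B5 salts support germination, but they also feed the fungus through penetration and encourage aggressive lesions, so they could hide a modest weakness in coping with host oxidants. Detachment likewise softens the leaf's defences, and 2,000 conidia per droplet is a generous dose. These would be real objections to a claim that ap1 or sod1 is dispensable for virulence. They carry little weight here, because a mutant that infects reliably with that help is usable in a screen that provides it. Switching to water would risk erratic infection even by the parent and waste the only trial.

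The medium might also mark the leaf or feed resident microbes, but mock droplets will reveal that. Transformation can introduce unrelated defects, which should show as disagreement between the two transformants, and normal germination and growth make general sickness unlikely. Three plant batches with randomisation should keep leaf variation from masquerading as a strain effect.

A single reading at 60 hours cannot distinguish late penetration from slow spread, though eligibility does not depend on that distinction. Parental lesions should be expanding and still measurable by then, and recording frequency alongside area separates failed infections from small ones. I would not be surprised by smaller sod1 lesions, but that is a tentative expectation, and smaller lesions may still leave enough range to rank coatings.

Run the trial as you have described it. Admit each deletion if both transformants consistently produce lesions across the three batches that are large enough for your imaging to detect a reduction.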